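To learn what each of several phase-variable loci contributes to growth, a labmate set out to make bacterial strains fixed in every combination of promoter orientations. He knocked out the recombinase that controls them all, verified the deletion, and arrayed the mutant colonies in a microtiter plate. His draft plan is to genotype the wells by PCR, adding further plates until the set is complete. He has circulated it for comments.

The weak point is the assumption that more wells bring more variety. Each mutant retains the orientations present when its recombinase disappeared. Unless the wild type is well balanced, most will match, especially if they descend from one integrant, and rare combinations could take many hundreds of independent clones.

He should choose one verified mutant and complement it from a replicating plasmid, avoiding integration because the gene has to leave again. Recombinase provided in this manner can cancel the original bias. Since that finding is limited to one species and endpoint PCR, he should compare the complemented culture with mutant and wild type, continuing only when every promoter is well represented both ways.

Several cultures should then be propagated without selection. Colonies that have lost resistance should be locked afresh, and these belong in his plate. The first batch gives an estimate of the rarest frequency, p, and ln(0.05)/ln(1 − p) gives the number to type for 95% odds of recovery. Finally, he should confirm loss of plasmid and gene, test stability, and save independent isolates of each combination.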